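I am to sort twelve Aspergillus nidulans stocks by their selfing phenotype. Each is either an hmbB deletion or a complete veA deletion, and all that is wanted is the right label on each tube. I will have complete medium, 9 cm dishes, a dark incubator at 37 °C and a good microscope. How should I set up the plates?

Whatever I choose, unlike strains will share it, and a strain kept far from its preferred conditions can look less capable than it is. That does happen with hmbB deletions. Taped or ordinary unsealed plates give tiny, nearly barren cleistothecia. Normal-sized ones need 40–45 mL of agar left unsealed, probably for intermediate aeration, and fill at the colony edge over four to six weeks while losing viability.

To mislead me, though, the handicap would have to make one genotype look like the other. A complete veA deletion makes no cleistothecia, whereas a taped hmbB deletion still makes small ones. Even an empty miniature settles the label.

So I will pour the usual depth, tape after two days and incubate in the dark. Once fruiting is well along, I will examine each plate and label every stock with cleistothecia of any size as hmbB.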